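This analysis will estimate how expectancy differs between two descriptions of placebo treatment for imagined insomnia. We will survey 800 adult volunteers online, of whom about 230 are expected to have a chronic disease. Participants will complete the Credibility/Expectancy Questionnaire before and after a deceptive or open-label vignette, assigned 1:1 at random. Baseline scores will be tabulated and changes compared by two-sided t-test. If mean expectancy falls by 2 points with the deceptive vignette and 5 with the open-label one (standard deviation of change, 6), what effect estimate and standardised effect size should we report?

The quantity begins as each volunteer's expectation of benefit, becomes a questionnaire score before and after the vignette, and is then reduced to an individual change. Subtraction leaves behind stable differences in optimism or use of the scale. Any effect of simply answering twice remains in each change, but should largely cancel between arms. Expectancy items need to be scored separately from credibility items, with their different response formats put on a common scale, so that the change represents the intended construct.

Chronic illness could enter along the way, since people with long treatment histories may judge placebos differently. To confound the comparison, however, it would have to be unevenly distributed between arms. Randomisation should place about 115 such participants in each, with a typical chance difference of roughly three percentage points. Even if illness altered the change score by a full 6 points, that imbalance would shift the estimate by only about 0.2 points, and such chance variation is already reflected in the standard error. Illness could modify the response to the vignettes, but the overall difference would still be a valid average for this sample.

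The final step compares the means: −5 minus −2 gives −3 points. With 400 per arm, the standard error is 6 × √(2/400), or 0.42.

The report should state that expectancy fell 3 points more with the open-label description than with the deceptive one (95% confidence interval about 2.2 to 3.8; t(798) ≈ 7.1, p < 0.001). Cohen's d is 0.50 in magnitude (about 0.36 to 0.64), standardised by the standard deviation of change.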